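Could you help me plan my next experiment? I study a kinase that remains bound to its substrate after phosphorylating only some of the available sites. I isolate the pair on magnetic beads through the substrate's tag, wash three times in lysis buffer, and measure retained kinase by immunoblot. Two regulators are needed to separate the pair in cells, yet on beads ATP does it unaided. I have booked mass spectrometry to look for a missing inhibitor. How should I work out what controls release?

Before the mass spectrometry, try putting ADP back. Each phosphate transfer leaves ADP in the active site, and its departure may be the slow step your regulators accelerate. Lysis and washing without nucleotide can drain that site while the proteins stay together. Your ATP would then bind unhindered, making both regulators seem unnecessary.

1. Transfer the washed beads to 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Incubate one half with 10 µM ADP and the other without it. This is the step that matters most. Try progressively longer incubations until release by ATP alone reaches a minimum, and never follow loading with a nucleotide-free wash.
3. Divide each half among buffer, 100 µM ATP, regulators, and ATP with regulators. Also test each regulator individually. Free ADP competes with ATP, so titrate their ratio for your kinase and then fix it across the loaded reactions.
4. Include AMP-PNP in place of ATP to learn whether binding without phosphate transfer is enough.
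5. Start at 16 °C and take several samples between zero and 15 minutes. Keep temperature and timing consistent, because they can change the apparent requirements.
6. Divide retained kinase by bead-bound substrate, and then by the starting ratio. Fit F(t) = P + (1 − P)exp(−kt), where k is the release rate constant and P is the fraction resisting release.

In unloaded beads given ATP, a quick fall to a plateau suggests mixed occupancy, with 1 − P approximating the empty share. Look for loading to shrink that fall and for regulators to bring release back.

If they do, report that they promote ATP-dependent disassembly of the ADP-loaded complex. Support for this mechanism is narrow and indirect, so measure ADP dissociation before claiming more. If loading has no effect, keep your booking, and consider membranes and phosphatases too.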